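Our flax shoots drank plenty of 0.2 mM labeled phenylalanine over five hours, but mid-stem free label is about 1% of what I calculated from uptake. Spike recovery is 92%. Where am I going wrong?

Most likely your calculation assumes that the phenylalanine stays free and spreads evenly. The lignifying base meets the feed first and can capture and consume it, so free label can fall tenfold or more within a few centimeters of the cut, even when unlabeled phenylalanine is uniform. That pattern applies to Arabidopsis, so confirm it in flax.

Uptake gives only a ceiling, because the free pool is small and turns over quickly. Over five hours, lignifying flax can send most of it into lignin, other phenolics and protein, so finding 1% free is plausible. Subtracting normal consumption won't fix the estimate, partly because feeding itself may speed lignification. Your 92% recovery argues against analytical loss, but says nothing about what happened before harvest.

The next possibility is that the transpiration stream carries label past the mid-stem into leaves. Less likely, the feed was depleted by microbes, or evaporation inflated your uptake estimate. Assay the starting and leftover feed, and weigh a shootless vial alongside. As an arithmetic check, each milliliter of 0.2 mM supplies 200 nmol to the whole shoot.

The quickest way to separate these is to calculate labeled phenylalanine as a fraction of total free phenylalanine in your existing runs. High enrichment with a small amount means delivery worked and the pool is simply small. Low enrichment means either little arrived or endogenous synthesis diluted it. Then compare rinsed 2 cm segments from the cut upward, plus tip and leaves. A steep fall from the base suggests removal along the way, while label concentrated in leaves suggests it passed through. Keep the extraction pellets, because excess 13C in washed residue, measured by isotope ratio MS if that is your label, directly shows incorporation.

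For the next attempt, harvest at about 0.5, 1, 2 and 5 hours, with three or four shoots each, and freeze the sections immediately in liquid nitrogen. An early plateau in free label while products keep gaining it confirms rapid turnover. If mid-stem enrichment is too low to use, work with the basal segment, or try shorter shoots or 1 mM feed, bearing in mind that the higher dose can itself alter flux. Base any flux calculation on the measured enrichment in that segment.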